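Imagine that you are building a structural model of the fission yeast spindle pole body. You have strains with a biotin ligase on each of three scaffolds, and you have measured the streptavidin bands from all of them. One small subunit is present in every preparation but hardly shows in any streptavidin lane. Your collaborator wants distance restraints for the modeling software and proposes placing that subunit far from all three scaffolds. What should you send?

Send no restraint for that subunit yet. Your collaborator is using darkness as a ruler, but a band reflects three things multiplied together: how much protein is nearby, how close it sits, and how readily it takes biotin. A protein that fails on the third count can sit in the middle of your structure and look absent from every direction. Changing scaffolds just repeats the problem, and the software will obediently push the subunit outward.

Even carrying the enzyme may not help. Dictyostelium γ-tubulin takes little label itself, although its fusion labels adjacent scaffolds well. That knowledge is qualitative and comes from one organism, so you must check your own protein.

How? Make the small subunit the bait, verify its localization, and blot it beside a ligase-only control. If a scaffold lights up while the fusion stays dim, you probably have a poor substrate, and you have evidence for placing it near that scaffold. If both directions are blank, leave the pair unrestrained. In neither case should you convert intensity into nanometers.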